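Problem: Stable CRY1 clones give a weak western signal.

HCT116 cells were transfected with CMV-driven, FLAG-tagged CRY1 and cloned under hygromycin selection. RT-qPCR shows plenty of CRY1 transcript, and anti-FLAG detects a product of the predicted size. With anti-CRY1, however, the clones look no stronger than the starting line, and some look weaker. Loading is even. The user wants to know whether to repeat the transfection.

Possible cause: The transgene may be working. By inhibiting CLOCK-BMAL1, CRY1 cuts endogenous CRY1 synthesis and depletes PER, which normally slows its breakdown. Stronger repression can thus accompany less total protein. The destabilization explanation remains unproven, so look for the same pattern in independent clones.

Action: Before starting over, quantify DBP mRNA in every FLAG-positive clone alongside identically cultured parental cells. Retain those whose decrease repeats and exceeds the differences between control replicates. Check that the tag does not mask the anti-CRY1 epitope. Never make extra total protein a condition for further testing.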